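Proton currents in certain small tumor-derived immune cells often measure under 100 picoamperes. Ordinary electrical leak distorts such faint signals, so quality rules developed for large currents would probably reject many real recordings. Their response to pH provides a better identification.

Native claudin-23, a junction protein, can run on a gel at several times its predicted size, probably because it remains assembled. Inspecting only the predicted position makes it seem absent. Both procedures confuse being typical with being real.

Exercise.

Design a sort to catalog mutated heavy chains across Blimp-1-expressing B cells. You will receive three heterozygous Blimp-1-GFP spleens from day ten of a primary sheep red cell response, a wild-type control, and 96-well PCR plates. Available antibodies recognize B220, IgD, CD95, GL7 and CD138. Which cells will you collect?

Solution. The tempting GL7-high gate is another test of typicality, comparable to a minimum current or an expected band position. It excludes mutated cells that have apparently lost GL7 on the way to becoming plasma cells, tilting the catalog toward early stages.

Examine all B220-positive, IgD-low, CD95-positive cells, as you would a whole gel lane. Set GFP detection with wild-type germinal center cells, then split the positives into dim and bright. Collect both if GL7-positive. With little or no GL7, collect only bright cells, since these are mutated and their dim counterparts appear mostly germline. Omit conventional B220-intermediate plasma cells, and sequence a few cells from each omitted fraction to test your choices.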